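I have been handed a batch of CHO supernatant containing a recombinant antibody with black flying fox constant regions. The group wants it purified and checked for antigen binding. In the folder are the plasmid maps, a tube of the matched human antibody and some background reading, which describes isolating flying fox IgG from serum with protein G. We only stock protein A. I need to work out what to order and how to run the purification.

Serum binding data come from passing all of an animal's IgG over a resin together. That pool may contain subclasses with different preferences, whereas my cells make just one. Mixture is an untested explanation in flying foxes, but the practical point holds: their serum IgG prefers protein G, yet recombinant black flying fox IgG1 purifies on either resin. I should choose from my own Fc.

1. I will read the subclass off the map. If it is IgG1, I start with protein A. Protein G is no safer by default, since it typically needs harsher elution, at pH 2.7 versus 3.0.
2. If the Fc is an untested one, I will align it with human IgG1 and compare the protein A and G contact residues at the CH2–CH3 junction. A largely conserved footprint justifies a trial, even with a few substitutions.
3. I will load clarified supernatant onto protein A, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Then I neutralise promptly and exchange into PBS.
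4. I will compare load, flow-through and eluate, following the heavy chain because surplus free light chain could mimic failed capture. I only order protein G if substantial intact antibody passes through a column loaded below capacity.
5. I will look for reduced bands near 50 and 25 kDa and a size-exclusion peak matching human IgG1. The bat heavy chain may run slightly larger, and the light chain slightly smaller.
6. I will confirm antigen binding with a secondary tested on this construct. Anti-bat reagents vary, so a lower signal than the human control would not alone show damage.

The evidence is limited to one bat subclass and does not establish equal yield or capacity, so my saved fractions will be the real check.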